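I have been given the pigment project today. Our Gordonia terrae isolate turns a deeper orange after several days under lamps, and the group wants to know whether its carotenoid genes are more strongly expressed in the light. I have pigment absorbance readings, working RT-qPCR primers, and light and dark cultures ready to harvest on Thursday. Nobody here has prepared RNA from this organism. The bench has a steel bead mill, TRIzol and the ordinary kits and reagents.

The mycolic acid coat makes milling tempting, but steel beads mostly give degraded RNA or none. Lysozyme opens these cells reliably if I use a very high dose. I will resuspend about 10 mg of drained cells in 100 µL of 40 mg/mL lysozyme, without detergent, for an hour at 37 °C. Then I will add the silica kit's lysis buffer and finish on its column, because TRIzol after this digestion generally fails. Support for the recipe is narrow, so I will first check a spare pellet for sharp 23S and 16S bands.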